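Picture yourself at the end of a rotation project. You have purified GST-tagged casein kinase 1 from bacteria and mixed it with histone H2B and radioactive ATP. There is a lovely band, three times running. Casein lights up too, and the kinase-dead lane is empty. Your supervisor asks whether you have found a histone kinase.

What you can say so far is that your fusion preparation phosphorylates H2B. Such preparations can accept substrates that the kinase alone does not. We don't know why, or how often, so you have to check yours.

Think about those controls. Casein tells you the enzyme is alive. The dead mutant tells you its active site is needed, which would also be true if GST were enabling the reaction. Even another laboratory's agreement won't settle it if they used GST too.

So split your tube. Cut off the tag in one half, remove it and the protease, and take the other half through a mock treatment. Make a His-tagged version as well. Now offer each enzyme both substrates, with equal molarity, time and exposure, staying in the linear range. Subtract background and divide H2B by casein.

Does the ratio stay about the same? Then you have direct phosphorylation in vitro, and nucleosomes are your next test. Do both bands disappear? You probably damaged the enzyme. But if casein stays bright while H2B vanishes, your lovely band depended on the tagged preparation.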